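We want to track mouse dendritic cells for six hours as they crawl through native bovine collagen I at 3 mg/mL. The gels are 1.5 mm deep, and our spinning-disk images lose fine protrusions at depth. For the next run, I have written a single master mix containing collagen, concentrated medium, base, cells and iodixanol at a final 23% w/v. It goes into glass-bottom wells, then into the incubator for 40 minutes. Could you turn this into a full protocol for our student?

Your master mix exposes collagen to iodixanol before any fibrils have formed. Iodixanol inhibits their assembly, and a concentration as low as 3% can prevent gelation. At 23%, expect cells drifting in liquid. Collagen recovers its ability to gel once the additive is removed, but no concentration high enough to match cells is likely to let it set. Have your student work in this order.

1. Neutralize the collagen on ice at normal 1x salt. Add the cells, making sure that their suspension is also free of iodixanol.
2. Cast the gels and hold them at 37°C for 30–60 minutes. Continue only when they are turbid and stay put on tilting.
3. Prepare isotonic iodixanol medium. Its index is approximately 1.335 + 0.0016 × percent w/v, so 23% gives about 1.372. Confirm this with a refractometer.
4. Overlay the gels and exchange the liquid two or three times to offset dilution by the water inside them. Equilibration takes roughly thickness squared divided by diffusivity, or a little over two hours for 1.5 mm.
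5. Adjust the concentration for the sharpest protrusions at depth. Record with iodixanol still in the bath, since plain medium would wash it out.

Run a pilot before using cells, because the evidence for inhibition is thin and the stability of soaked fibrils is unconfirmed. Prepare one untreated gel, one soaked after setting and one premixed. Compare them by tilting or rheometry, as a matched gel can look clear while still solid. If only the premix fails, iodixanol is the likely cause. Check that the soaked gel survives equilibration plus six hours, then verify cell viability and spreading.

If iodixanol ever has to be present during setting, use a covalently crosslinked resin, such as light-cured norbornene-modified collagen with thiolated gelatin. That material may lack the fibrils your migration experiment needs.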